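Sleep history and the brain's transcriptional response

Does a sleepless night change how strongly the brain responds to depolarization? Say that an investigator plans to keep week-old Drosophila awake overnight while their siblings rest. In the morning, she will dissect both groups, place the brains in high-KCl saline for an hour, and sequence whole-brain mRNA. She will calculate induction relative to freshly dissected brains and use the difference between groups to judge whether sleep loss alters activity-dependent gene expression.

A hasty result could report that sleep loss leaves activity genes unaffected when they had barely been induced, or mistake an altered stress response for an altered activity response. After an hour in KCl, the markers hr38 and sr are up only about twofold, and stress genes make up most of what is induced. Although an hour serves for optogenetic or thermogenetic firing, KCl calls for 90 minutes, when the changes are larger and the induced genes almost three times as numerous.

For each replicate, dissect 8–10 intact brains per condition in saline containing, in mM, 108 NaCl, 5 KCl, 2 CaCl2, 8.2 MgCl2, 4 NaHCO3, 1 NaH2PO4, 5 trehalose, 10 sucrose and 5 HEPES (pH 7.5, 265 mOsm). Move them to the same solution made with 28 mM NaCl and 85 mM KCl, and extract RNA after 90 minutes. For both sleep groups, supplement the fresh controls with brains kept in normal saline throughout, which separate depolarization from incubation.

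Ahead of sequencing, assay hr38 and sr by qPCR at 0, 60 and 90 minutes in both solutions. Keep 90 if induction over saline is greater then, or if qPCR is unavailable, and use 60 if it is already as strong. Equal rises in saline call for better handling or stimulation of living flies. No rise calls for checking the buffer and depolarization.

Waiting only partly closes the gap with stimulation in living flies, which gives stronger marker responses and a largely different gene list. If large responses are essential, feed pan-neuronal ChR2-XXL flies 0.4 mM all-trans-retinal food for one dark day, give 30 seconds of blue light in 5 ms pulses at 10 Hz, and harvest after 60 more minutes in darkness. This second stimulus also helps identify general activity genes, though candidates that fail may be real KCl-specific responses.

Finally, calculate each gene's log2 ratio of KCl to time-matched saline, and test whether it differs between deprived and rested flies.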